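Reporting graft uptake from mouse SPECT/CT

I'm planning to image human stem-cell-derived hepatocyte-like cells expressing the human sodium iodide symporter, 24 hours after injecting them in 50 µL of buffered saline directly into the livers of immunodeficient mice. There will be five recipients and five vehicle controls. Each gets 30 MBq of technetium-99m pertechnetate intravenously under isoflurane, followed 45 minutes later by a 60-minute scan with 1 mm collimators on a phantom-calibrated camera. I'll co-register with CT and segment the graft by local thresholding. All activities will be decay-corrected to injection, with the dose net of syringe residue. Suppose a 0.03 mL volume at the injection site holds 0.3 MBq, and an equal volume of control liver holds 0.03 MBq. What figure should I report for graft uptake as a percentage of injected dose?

I start with the arithmetic: 0.3 MBq out of a net 30 MBq is 1.0%, and the matched control volume holds 0.1%. Both are decay-corrected to the same time, so I can subtract them directly.

My first concern is the stomach, which concentrates pertechnetate through its own symporter and lies against the liver. To explain this signal, it would have to add about 0.27 MBq to the graft region while adding little to the same region in controls. With roughly millimetre resolution and CT to locate the site, that is unlikely unless the graft directly abuts the gastric wall, which the images would show. The vehicle controls also account for blood activity and any tracer retained through injection injury. A tenfold contrast is comfortably above those backgrounds.

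I also wonder about counts blurring out of a small region. A volume of 0.03 mL corresponds to a sphere nearly 4 mm across, several times the likely resolution. A tight threshold could lose roughly a fifth to a quarter of the activity, depending on the reconstruction and phantom calibration. That makes the measurement somewhat conservative without changing its scale, so I would state the threshold and whether any recovery correction was applied.

I would report background-subtracted graft uptake of 0.9% of the injected dose, from (0.3 − 0.03)/30, alongside the gross value of 1.0% and the control value of 0.1%. I would specify that it refers to a 0.03 mL region imaged 45 to 105 minutes after tracer injection.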